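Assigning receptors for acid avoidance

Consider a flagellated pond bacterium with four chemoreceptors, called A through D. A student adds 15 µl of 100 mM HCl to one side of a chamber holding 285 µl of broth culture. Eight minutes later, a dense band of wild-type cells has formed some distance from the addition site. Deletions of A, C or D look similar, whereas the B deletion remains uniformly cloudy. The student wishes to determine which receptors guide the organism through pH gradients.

The customary reading makes B the acid sensor, but it overlooks what the addition does to the rest of the chamber. A dose this large can lower broth pH by around two units. Cells lacking B might navigate normally and merely fail to band in acidified broth. Complementation, salt controls and buffering away the response cannot distinguish these explanations. Counting reversals in uniform acid does not help, since it shows no direction.

Begin by titrating both fresh and spent broth to the mixed dose, given by stock concentration × added volume / total volume, here 5 mM.

The decisive change is to observe immediate behavior at constant bulk pH. Deliver 25–100 mM HCl continuously through a microinjection needle, initially at about 0.4 picoliters per minute into 270 µl, with pressure too low to displace cells. Film at 30 frames per second for five seconds before insertion and 10–30 seconds afterward. Wild type should vacate the area in about ten seconds, and a swimming but nonchemotactic strain should not.

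After background subtraction, merge frames into 0.2-second projections and score streaks as swimmers. Express each count as 100 × count / mean pre-insertion count. Analyze three or more movies per strain by repeated-measures ANOVA, testing the strain-by-time interaction.

Examine multiple deletions as well as single ones. If A and C substitute for each other, only their joint removal will abolish escape. Accelerated escape suggests that the missing receptor modulates the response.

Next, load acid together with an attractant absent from the medium. Specifically acid-blind cells should reach the tip, while others gather beyond a cleared zone. Compare thresholds by diluting the acid and scoring a fixed clearance radius, such as 60 µm, although needle concentrations exceed actual exposure. Confirm with other acids and with concentrated buffers on either side of the broth's pH, because seeking base may require other receptors.

Even abolished escape does not establish direct proton detection. The band alone shows only that B is needed for banding after bulk acid addition, possibly through a real role in prolonged exposure. Evidence of conflict between the assays comes from one species, and its cause is unproven, so compare them directly.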